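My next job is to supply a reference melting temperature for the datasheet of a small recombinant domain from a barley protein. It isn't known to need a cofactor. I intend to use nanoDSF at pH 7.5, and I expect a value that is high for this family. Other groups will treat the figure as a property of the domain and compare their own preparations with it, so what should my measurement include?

I should melt Chelex-treated protein in treated buffer alongside the untreated stock. This resin lowers the high Tm of a fungal muramidase's binding domain, probably by removing stray metal. Whether barley's domain behaves similarly needs checking, and the stock alone can't tell me.

I'll equilibrate the resin beforehand, remove it afterwards, and run triplicates at equal pH and concentration. Any fall beyond scatter must also appear with 1 mM pH-matched EDTA in untreated protein, and reverse with one zinc equivalent in treated protein. Then the treated Tm goes on the datasheet, with its preparation described.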